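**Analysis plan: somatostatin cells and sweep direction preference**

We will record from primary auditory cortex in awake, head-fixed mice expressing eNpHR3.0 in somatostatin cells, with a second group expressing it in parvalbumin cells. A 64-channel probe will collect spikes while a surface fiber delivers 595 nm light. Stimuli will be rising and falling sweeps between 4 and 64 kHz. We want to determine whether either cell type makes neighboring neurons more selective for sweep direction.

**Rationale.** Our most consequential choice is how to set the light. We will not survey the full power range, because excessive suppression can eliminate sound responses and leave cortex irreversibly bursty. Interleaved controls would share that state, potentially concealing a real contribution to tuning. The hazard has no established threshold, the masking is inferred, and bright light has given different outcomes across labs. We will therefore verify stability in each mouse.

**Baseline.** Before any illumination, we will record spontaneous firing and reference sweep responses. Activity must be sustained. Sparse firing broken by bursts will prompt a review for bleeding, drilling heat, or repeated penetrations.

**Calibration.** Brief pulses will begin dim, without sound, and rise only until spontaneous population firing clearly increases. That intensity will then remain fixed. We anticipate roughly 1–3 mW/mm² at the surface, but brightness does not determine suppression on its own. Acceptance will require 100 × (on − off)/off to fall within 25–100%, with increases matched between groups.

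**Trials.** Sweeps at 5, 10, 20, and 40 octaves/s will be presented with light conditions interleaved. Illumination will span from 500 ms before onset to 300 ms after offset.

**Outcome.** We will subtract each condition's own firing rate in the 200 ms before sound onset and set negative responses to zero. Selectivity is |U − D|/(U + D), where U and D are upward and downward responses, and is undefined if both are zero. Comparisons will be paired within units and grouped by mouse.

**Validity.** Light-off firing rate, burstiness, and evoked responses will be compared before calibration, after calibration, and at the close of recording. A null accompanied by persistent change will be classed as unresolved and retested gently in unexposed animals.

**Interpretation.** We expect any reduction to be partial, since some selectivity may arrive from subcortical inputs. A null in stable cortex will not exclude a role under stronger suppression.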